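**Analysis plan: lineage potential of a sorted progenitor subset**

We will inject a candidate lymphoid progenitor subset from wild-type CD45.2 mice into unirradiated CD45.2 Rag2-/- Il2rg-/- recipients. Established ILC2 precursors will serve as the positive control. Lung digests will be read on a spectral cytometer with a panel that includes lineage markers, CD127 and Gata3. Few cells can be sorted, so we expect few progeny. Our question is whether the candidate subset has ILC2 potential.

The endpoint will be the number of Lineage- CD127+ Gata3-high RORγt- cells per lung expressing both ST2 and CD25. Gata3 alone would not establish descent from the injected cells, because recipients may harbor immature Gata3-high cells of their own, which lack those two receptors. Since reports of this population are inconsistent, every run will include uninjected littermates to measure it locally. The final gate must be nearly vacant in these mice and populated in positive controls. Only a clear excess over uninjected mice will count as ILC2 potential. Receptor-negative cells will be recorded as unassigned.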